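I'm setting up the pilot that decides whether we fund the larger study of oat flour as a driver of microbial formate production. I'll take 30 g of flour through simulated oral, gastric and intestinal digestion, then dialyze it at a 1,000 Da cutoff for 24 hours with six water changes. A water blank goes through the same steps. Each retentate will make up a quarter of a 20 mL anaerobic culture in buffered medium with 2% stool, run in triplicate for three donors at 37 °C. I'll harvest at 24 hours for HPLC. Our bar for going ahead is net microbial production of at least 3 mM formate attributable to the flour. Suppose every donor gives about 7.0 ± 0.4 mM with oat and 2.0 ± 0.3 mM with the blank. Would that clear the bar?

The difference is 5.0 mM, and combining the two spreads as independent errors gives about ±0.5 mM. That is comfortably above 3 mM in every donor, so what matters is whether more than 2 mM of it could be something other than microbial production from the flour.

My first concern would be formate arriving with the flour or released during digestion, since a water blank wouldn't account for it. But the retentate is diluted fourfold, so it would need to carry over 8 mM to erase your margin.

The funding decision thus hangs on a concentration that the protocol never measures. Dialysis would be my only ground for calling it low, and on molecular size alone I would expect dialysis to work. Limited experimental evidence suggests otherwise, in a way that size does not predict. Dialyzed food digests can still contain appreciable organic acids, and oat flour can supply formate that the culture then consumes. There is no general correction for this, and your flour may carry much or little.

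Fortunately, the material needed to settle it will already be on your bench. Keep some uninoculated oat retentate and blank retentate from the batches used for the cultures, and run both by HPLC. Medium and stool are shared between the arms, so a quarter of the difference between the retentates estimates the oat cultures' head start. Subtract that from your 5 mM. An excess of 4 mM in the retentate would leave 4 mM of net production, whereas an excess of 20 mM would leave none.

As designed, the pilot would not show that the bar was cleared. Add that assay, and fund the larger study only if the corrected difference reaches 3 mM.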